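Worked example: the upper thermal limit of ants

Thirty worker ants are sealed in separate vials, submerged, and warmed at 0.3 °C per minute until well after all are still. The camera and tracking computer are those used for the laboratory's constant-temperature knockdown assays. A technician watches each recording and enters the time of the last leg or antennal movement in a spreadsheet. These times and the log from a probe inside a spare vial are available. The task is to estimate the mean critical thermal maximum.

Ramp endpoints can run high when software picks the last movement using a noise threshold borrowed from constant-temperature assays. The probable reason is that bubbles or flicker after coma get counted as activity. Here, however, every time comes from a person who saw the ant itself move, so no software threshold enters the measurement.

Proceed in the ordinary way. Look up the vial temperature at each recorded time, average the thirty temperatures, and report the mean with its uncertainty, the ramp rate and the endpoint definition. No adjustment for false detections is needed.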